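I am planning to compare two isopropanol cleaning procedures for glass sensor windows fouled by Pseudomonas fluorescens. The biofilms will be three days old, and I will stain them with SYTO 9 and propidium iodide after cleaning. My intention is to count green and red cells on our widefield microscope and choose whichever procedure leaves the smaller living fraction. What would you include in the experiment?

Include a test of what your green cells represent. In Staphylococcus aureus biofilms exposed to ethanol, many stain only around the edge. These rings are probably damaged, but widefield images can make them look solid. Outcomes vary from one laboratory to another, and your species, alcohol and biofilm age all differ, so check before assuming anything about your windows.

Prepare uncleaned windows, windows from each procedure and an ethanol-killed control. Image them at a resolution that shows cell centres distinctly, preferably with structured illumination, and plate cells from parallel windows.

Viewing each channel alone, count solid green cells lacking red (I), cells with red centres (R) and empty green outlines (H). If outlines accumulate as colonies drop, treat them as damaged and try I/(I+R+H) as the intact fraction. Many outlines in healthy controls mean you should titrate SYTO 9 before scoring, while well-resolved images without any need no ring correction.

Choose the cleaning procedure on the colony counts, with the images as supporting evidence.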